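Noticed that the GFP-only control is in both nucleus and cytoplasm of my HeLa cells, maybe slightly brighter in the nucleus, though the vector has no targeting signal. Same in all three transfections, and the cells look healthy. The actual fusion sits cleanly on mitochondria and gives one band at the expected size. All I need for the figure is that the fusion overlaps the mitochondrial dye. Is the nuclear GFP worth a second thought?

No, that is just what free GFP does. At about 27 kDa, it is small enough to diffuse through nuclear pores without a targeting signal, so it fills both compartments. The nucleus often looks slightly brighter because it sits in the thickest part of the cell and has no membranous organelles excluding the protein. Your fusion's clean mitochondrial pattern and single band also argue against any appreciable cleaved GFP.

Go ahead with the figure. Show the GFP channel, the dye and the merge from a single confocal plane, with the GFP-only control alongside. A magnified inset or a line profile across a few mitochondria makes the overlap easy to see.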